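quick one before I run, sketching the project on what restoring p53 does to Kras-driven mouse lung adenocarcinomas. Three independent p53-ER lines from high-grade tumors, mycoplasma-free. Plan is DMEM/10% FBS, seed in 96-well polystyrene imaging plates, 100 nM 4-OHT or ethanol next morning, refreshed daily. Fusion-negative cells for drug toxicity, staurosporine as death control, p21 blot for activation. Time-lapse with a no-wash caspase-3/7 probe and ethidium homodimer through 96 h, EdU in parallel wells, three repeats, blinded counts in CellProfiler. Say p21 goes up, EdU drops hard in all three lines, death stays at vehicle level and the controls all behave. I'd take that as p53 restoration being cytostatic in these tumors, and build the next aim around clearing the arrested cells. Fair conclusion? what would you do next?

Rising p21 and falling EdU in three independent lines would be good evidence of arrest, so the question is how far the absence of death can be trusted and extended.

Missed death in the wells seems unlikely. Continuous imaging with no-wash probes should catch transient apoptosis, ethidium homodimer covers membrane rupture by other routes, and staurosporine shows that detection works. Daily feeding could remove some floating cells, but the preceding frames should record them dying. Fusion-negative cells address 4-OHT toxicity, while daily dosing and the p21 response argue against failed activation. Death after 96 hours remains possible, but that only limits the period described.

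The larger gap lies between these cultures and the tumors. Whether p53 causes arrest or death depends on the other signals a cell receives. Cells on rigid plastic in 10% serum have strong adhesion and growth factor signals, with abundant nutrients and oxygen, all of which can favor survival. Establishing lines also selects for cells that thrive under those conditions. Within a high-grade tumor, the same p53 activity meets hypoxia, nutrient limitation, different matrix contacts and immune cells, and could cause apoptosis or prompt removal of arrested cells, though results differ between labs on whether growth on plastic masks p53-driven death. All three lines and every control share the culture environment, so their agreement cannot expose this difference. Staurosporine shows that the cells can die, but says little about how close p53 brings them to dying in the lung. An aim built on clearing persistent arrested cells could therefore target a population that barely accumulates.

I would run the experiment as planned, with two changes to what follows. First, word the conclusion as arrest without detectable killing over 96 hours in adherent culture. Second, before committing to the clearance aim, restore p53 in established lung tumors, preferably in immunocompetent hosts, and follow early apoptosis, proliferation and later persistence of arrested cells. I would be confident in the culture result, but consider the risk of a different outcome in tumors substantial.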